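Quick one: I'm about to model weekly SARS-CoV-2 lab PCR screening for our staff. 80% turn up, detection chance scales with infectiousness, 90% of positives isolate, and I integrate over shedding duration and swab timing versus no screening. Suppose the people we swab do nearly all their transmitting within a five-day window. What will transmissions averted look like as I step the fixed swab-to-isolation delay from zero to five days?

Delay both reduces the chance of swabbing early enough and leaves less transmission to prevent. For flat infectiousness over five days, with certain detection inside that window, a delay of d days gives a useful swab with probability (5 − d)/7, preventing on average (5 − d)/10 of that person's transmission. Attendance and isolation multiply this by 0.72, giving 0.72 × (5 − d)²/70.

Swabbing, transport medium and extraction recover RNA whether or not the virus is viable, so PCR stays positive after infectiousness ends. Those late positives avert almost nothing at any delay, so omitting them does not create the turnaround effect. Amplification can also detect virus shortly before infectiousness begins. A lead of roughly a day would raise the curve, but leave only about 1% averted at five days.

Transmissions averted should therefore fall steeply and then flatten towards zero, at roughly 26%, 16%, 9%, 4%, 1% and 0% for delays of zero to five days. Peaked infectiousness and imperfect detection will generally lower these figures, but about two thirds or more of the benefit is lost by day two.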